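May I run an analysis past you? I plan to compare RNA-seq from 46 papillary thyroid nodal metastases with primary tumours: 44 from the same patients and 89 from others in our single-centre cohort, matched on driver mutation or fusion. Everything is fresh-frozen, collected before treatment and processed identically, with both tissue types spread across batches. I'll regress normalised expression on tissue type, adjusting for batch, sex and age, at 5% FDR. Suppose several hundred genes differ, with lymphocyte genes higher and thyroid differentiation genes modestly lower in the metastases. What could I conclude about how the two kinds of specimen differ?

The 89 primaries from other patients bring between-person variation, which cannot cancel as it would within pairs. To create false differences, however, it must be systematic. A shared centre, identical handling, driver matching and covariate adjustment remove the main sources, leaving mostly noise. Residual differences in stage or subtype could affect some genes, but are unlikely to generate this whole pattern. The 44 pairs provide a direct check on effect sizes, and a patient term or blocking would properly account for their relatedness.

Surrounding tissue does not cancel, even within a patient. Metastases carry lymph node, whereas primaries may carry normal thyroid, which strongly expresses differentiation genes. Because normalised expression is relative, lymphoid RNA also dilutes thyroid transcripts. As a rough illustration, an increase in its share from 5% to 25% would lower them by about 20% with no change in the tumour cells. That is enough to explain a modest decrease. It limits claims about cancer cells, but it is a real difference between the specimens, which is the question posed.

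The supported conclusion is that nodal metastasis specimens differ from primary specimens in several hundred genes, with relatively more lymphocyte expression and modestly less thyroid differentiation expression. The pattern should largely persist in the paired subset, and tissue composition probably explains much of it. Any further claim that metastatic cells have dedifferentiated or altered their immune signalling would need purity estimates and measurements resolved to tumour cells.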